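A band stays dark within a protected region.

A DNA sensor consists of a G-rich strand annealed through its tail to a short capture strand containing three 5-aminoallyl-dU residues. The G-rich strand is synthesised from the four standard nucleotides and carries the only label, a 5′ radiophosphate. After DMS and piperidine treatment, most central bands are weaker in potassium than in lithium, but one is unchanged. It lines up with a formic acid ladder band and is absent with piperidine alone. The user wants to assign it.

The likely cause is a guanine that remains accessible in the folded sensor, for example in a loop.

First check which strand the gel displays. When the labelled strand contains aminoallyl-dU, that residue gives bands in both the DMS and formic acid reactions and can mimic an exposed guanine. Here the modified residues are all in the unlabelled capture strand, whose fragments are invisible. The visible strand is ordinary DNA, so the standard rules apply.

Read the ladder as A+G and the DMS lanes as G. Locate an unmistakable purine cluster and count from it to the band in question, remembering that cleavage at residue n leaves n−1 labelled nucleotides. Check that the gaps correspond to C and T.

After background subtraction and normalisation to each lane's total, calculate 1 − (potassium intensity / lithium intensity). If the result is near zero, report that guanine as unprotected. The clean piperidine control shows that the band depends on DMS treatment, and the capture strand calls for no change to your numbering.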